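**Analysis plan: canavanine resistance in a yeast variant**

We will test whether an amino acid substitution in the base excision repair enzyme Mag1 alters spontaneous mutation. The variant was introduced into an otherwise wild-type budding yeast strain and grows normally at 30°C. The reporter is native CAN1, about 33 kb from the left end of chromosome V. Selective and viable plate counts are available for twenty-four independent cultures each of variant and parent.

A reporter at this position would need special treatment in a strain with partly defective telomere capping. There, normal growth can conceal a minority of cells whose hypermutable single-stranded DNA extends tens of kilobases inward. Both of our strains have wild-type capping proteins and differ only in a repair glycosylase. We will therefore use a conventional fluctuation analysis at native CAN1, with no relocated reporters.

After correcting counts for dilution and plated volume, we will calculate each culture's final viable cell number, N, and resistant fraction, f. We will obtain its rate by solving μ = f/ln(Nμ) iteratively. Cultures with unusually high counts will be retained, because early mutations are an expected feature of the assay. Only contamination or documented plating failure will justify exclusion.

We will report each strain's median rate and its 95% confidence interval. The primary comparison will be the ratio of variant to parental medians, with an interval obtained by resampling cultures. An interval excluding one will be taken as evidence that the substitution changes the CAN1 mutation rate.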